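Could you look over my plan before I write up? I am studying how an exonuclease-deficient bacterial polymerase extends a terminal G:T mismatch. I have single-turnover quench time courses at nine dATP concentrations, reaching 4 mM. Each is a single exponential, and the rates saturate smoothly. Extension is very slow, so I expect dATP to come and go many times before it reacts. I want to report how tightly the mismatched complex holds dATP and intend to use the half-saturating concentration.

Label that concentration K½ for now, and measure binding directly. Rapid release makes K½ equal the net Kd only if nucleotide acts at no other step. If a second dATP binds weakly and speeds chemistry, rates keep climbing after the active site is full. The curve can still look hyperbolic while understating affinity by as much as an order of magnitude.

1. Prepare enzyme with a fingers-domain fluorophore, and verify its activity and fidelity. Confirm that dATP gives a usable signal.

2. Assemble it with excess mismatched DNA bearing a dideoxy primer. Avoid relying on nonhydrolyzable dATP, which may be a poor mimic.

3. Titrate dATP at equilibrium, beginning far below K½. Correct for dilution and inner-filter absorption, and fit the net Kd. Comparing this with K½ is your most important check.

4. Run stopped-flow binding from tens of micromolar to several millimolar, with free magnesium fixed. Fit kobs = kclose[dATP]/(Kground + [dATP]) + kopen to obtain the closing rate, opening rate and ground-state Kd.

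5. Measure release by mixing the bound complex with excess unlabelled enzyme on extendable DNA, which traps free dATP. Release should match kopen, and Kground/(1 + kclose/kopen) should match your titration.

6. Repeat the stopped-flow series with the 3′-OH primer through to completion, alongside matching quench reactions. The dideoxy end could itself cause part of any gap.

7. Fit all raw traces globally by numerical integration, sharing constants between primers only where the data allow. Extra equilibrated conformations cannot explain a remaining gap, so test a nucleotide-activated branch if one persists. Inspect confidence contours for every parameter.

8. Calculate how much product forms through any added branch at each concentration. It may matter mainly above cellular levels.

Report ground-state Kd, net Kd and K½ separately, naming the primer for each. The second site has only been inferred, for one polymerase and mismatch, so your values may turn out to agree.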